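When an engineered wall-digesting enzyme kills no bacteria in near-neutral Tris buffer, it is tempting to call it inactive. Yet it may kill well in another buffer at the same pH, or in slightly more alkaline Tris. The reason is unknown, and its relatives can have different preferences.

RNA polymerases, which copy DNA into RNA, can also be misjudged. The usual screening buffer was designed for one familiar enzyme that likes mild alkali, so newcomers that prefer mild acid appear feeble. Both screens confuse ability with suitability to the test solution.

Exercise.

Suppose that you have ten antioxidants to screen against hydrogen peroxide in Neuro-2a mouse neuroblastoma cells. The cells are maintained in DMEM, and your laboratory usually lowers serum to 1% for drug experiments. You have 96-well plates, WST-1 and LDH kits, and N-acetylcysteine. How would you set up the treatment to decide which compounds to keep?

Solution. The antioxidants are as varied as the enzymes, and the medium is their test solution. Adopting the habitual one could eliminate real protectants. In human SH-SY5Y cells, DMEM with 1% serum can hide rescue that Neurobasal reveals without pretreatment, while N-acetylcysteine works in both and so cannot validate a negative. The effect is unexplained and needs checking in Neuro-2a.

One day before dosing, put half the cultures in low-serum DMEM and half in serum-free Neurobasal-A with 0.4% antioxidant-free B27. Changing medium may also change the injury itself, so titrate peroxide and check compound toxicity in each. Add compounds with peroxide for 24 hours at matched injury, including 1 mM N-acetylcysteine and, as a trial reference, 5 µM carnosic acid. Keep compounds that protect reproducibly in either medium.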